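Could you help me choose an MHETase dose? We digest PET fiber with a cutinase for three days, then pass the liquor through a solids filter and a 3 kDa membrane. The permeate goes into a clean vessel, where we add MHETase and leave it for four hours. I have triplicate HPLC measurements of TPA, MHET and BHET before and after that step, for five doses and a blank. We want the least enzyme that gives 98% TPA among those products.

An ordinary endpoint dose comparison will answer this, and you already have the data.

Dosing becomes awkward when free MHETase shares a vessel with a PET hydrolase that is still working on plastic. There it can slow depolymerization early and relieve MHET inhibition only later, so the best dose depends on sampling time and purity can mislead. Evidence for that varies among labs, and you would check it with time courses against an MHETase-free control if you ever merged your two stages.

Your MHETase enters the permeate, after the filters have removed the plastic and retained the cutinase. Depolymerization is over, so there is none to slow. Go ahead as follows.

1. Convert the peak areas to molar concentrations using a standard curve for each compound.

2. Calculate purity as TPA / (TPA + MHET + BHET) for every four-hour sample.

3. Compare that three-product sum before and after treatment, correcting for dilution. It should stay constant, because each MHET hydrolyzed gives one TPA. A shortfall calls for a look at sample handling or TPA precipitation.

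4. Plot mean purity and replicate scatter against dose. The blank shows how much change occurs without enzyme. Expect the curve to rise and level off.

5. Take the lowest dose that clears 98% by more than the scatter. If none does, look at what remains. Leftover MHET calls for more enzyme or more time, after a check that the pH has held. Leftover BHET may need attention upstream, since many MHETases hydrolyze it poorly.

6. Repeat the chosen dose on another batch of permeate, preferably one at the high end of your usual MHET concentrations.

Four hours is your real treatment time, so it is the right time at which to compare doses. You can adopt the result without a two-day sampling series or an inactive-enzyme control.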